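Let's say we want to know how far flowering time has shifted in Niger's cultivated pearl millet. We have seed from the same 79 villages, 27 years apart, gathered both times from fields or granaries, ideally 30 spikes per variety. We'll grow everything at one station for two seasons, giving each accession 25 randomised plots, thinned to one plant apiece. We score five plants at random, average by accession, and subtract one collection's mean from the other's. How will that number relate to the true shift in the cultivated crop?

My first thought is whether everything in these seed lots is really the crop. Pearl millet crosses with weedy forms that tend to flower earlier, so even a good cultivated spike can carry hybrid seed. Random scoring would include those plants, and more of them in the recent lots would mimic earlier flowering. But the bias is the difference in weedy fraction multiplied by the flowering gap. Taking a rough gap of ten days, five percentage points of extra contamination gives half a day, and a false three-day shift needs thirty points. With spikes gathered the same way in the same villages, and shattering types tending to be left out, I find such an imbalance unlikely.

Next I follow the seed through handling. Bagging and storage give it no flowering cue, but the older lots have had longer to lose vigour, and slow emergence would make them look later. If they were kept dry and cold, I would expect roughly a day or less, which emergence records would expose. Poor storage would show itself in poor germination.

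Thinning also does more than set spacing, because keeping the strongest seedling could favour vigorous hybrids. To bias the subtraction, though, it must select differently for flowering time in the two collections. With one thinning rule and randomised plots, I expect little to remain, and choosing the survivor by position would reduce it further.

I therefore expect the difference to be a reasonable estimate of the crop's inherited shift in flowering time, as expressed at that station and sowing date. Scoring five plants adds noise rather than bias. I would compare within villages so that unequal accession numbers do not alter their weighting, and note weedy plants while scoring. A shift of several days should stand, while one of a day or less deserves little weight.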